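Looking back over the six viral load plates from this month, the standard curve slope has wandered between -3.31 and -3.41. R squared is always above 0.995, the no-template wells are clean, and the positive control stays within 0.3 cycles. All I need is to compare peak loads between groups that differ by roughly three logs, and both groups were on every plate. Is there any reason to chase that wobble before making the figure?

No, go ahead and make the figure. Those slopes correspond to efficiencies of about 96 to 101%, which is ordinary variation between good runs, and your controls are behaving.

Even applying one extreme slope in place of the other would change a three log difference by only about 0.09 logs. Having both groups on every plate protects the comparison further, because plate shifts affect them alike.

Quantify each sample against its own plate's curve and plot the individual peaks on a log10 scale, with each group's geometric mean and 95% confidence interval. Mark the limit of quantification and flag any samples below it, then give the efficiency range and R squared in the methods.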